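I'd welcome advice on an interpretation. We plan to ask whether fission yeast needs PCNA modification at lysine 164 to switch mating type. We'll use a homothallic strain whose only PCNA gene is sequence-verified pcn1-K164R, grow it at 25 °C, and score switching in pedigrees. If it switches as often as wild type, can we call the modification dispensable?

Leftover wild-type PCNA would be the first objection, but your strain has no gene to supply it.

A substitution can also disable more than its target, as when an influenza polymerase mutation aimed at RNA cap binding loses a host contact too. K164R probably impairs PCNA itself, since it can slow bulk replication and reduce bound Polε where ligase deletion doesn't. Reports are inconsistent, so anyone interpreting such defects should check them against rad18Δ.

That mistake requires a defect to misattribute, however, and your supposed result has none. Your clamp may well be somewhat impaired, but it certainly lacks the lysine, and the cells would be switching normally anyway.

Run the two strains as planned. Report the frequencies with confidence intervals, and if they match, conclude that modification at lysine 164 is unnecessary for switching under these conditions.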